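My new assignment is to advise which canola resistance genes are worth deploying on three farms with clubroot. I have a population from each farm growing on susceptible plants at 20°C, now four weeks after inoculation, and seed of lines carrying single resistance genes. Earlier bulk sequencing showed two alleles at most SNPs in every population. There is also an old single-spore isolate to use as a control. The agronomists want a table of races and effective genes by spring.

The table depends on uniform isolates, because a bulk population's apparent race may match none of the isolates drawn from it. My instinct is to pick single spores, but most pots would stay empty. Using everything inside one infected cell should give galls in most pots. Thousands of spores sounds like another mixture, yet such isolates are usually nearly pure, probably because one genotype dominates the cell. Seedling infection may narrow things further.

Four weeks is too early. I will wait another week, check sections for packed, mature spores without decay, and set aside tissue for parental DNA.

Then I will chop the galls into protoplast buffer with 1% cellulase and 0.5% pectolyase and shake them gently for 90 minutes in the dark at room temperature. Under the inverted microscope I want full cells with crisp outlines, no leaks and no internal boundaries. They will not round up. Each goes through fresh water drops until I see no loose spores, which could belong to other genotypes.

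Each cell then gets about 12 minutes of gentle vortexing with small beads in 100 µL of water. That suspension goes onto three six-day-old susceptible seedlings in one pot, for harvest five weeks later.

The evidence comes from just one laboratory, and some isolates stay mixed, so I must check all of mine. I will screen with markers that show both parental alleles, then sequence purified spores from parents and isolates to at least 40×. All get the same filters: depth of at least 10 and minor-allele frequency of at least 5%. If mixed SNPs divided by all called SNPs exceeds about 1%, I re-isolate. The old control needs this check too.

Finally, I will test several verified isolates per gall on the single-gene lines. My report will call them nearly pure and warn that rare races may have been missed.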